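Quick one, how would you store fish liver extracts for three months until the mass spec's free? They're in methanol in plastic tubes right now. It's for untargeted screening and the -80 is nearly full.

I'd keep them in methanol, move them into small glass vials and put them at -80. A hundred 2 mL vials take only a box or two, and liver lipids and metabolites can change over three months at -20.

- Spin down any precipitate cold and transfer the supernatant to amber vials with PTFE-lined screw caps, since methanol leaches additives from plastic. If PFAS are of interest, stay with polypropylene and avoid PTFE.
- Leave a little headspace, flush with nitrogen or argon to slow oxidation, and mark the level so you can spot evaporation.
- Make a pooled QC now and split it into several aliquots, keeping a spare of each sample if there's room.
- Store your extraction blanks alongside. Also put some clean methanol through the same plastic tubes for a similar time, to help identify what has already leached.

If they won't all fit, put 100 to 200 µL of each in insert vials at -80 and the rest in a spark-free, manual-defrost -20. That freezer alone is usually adequate for persistent pollutants, provided all samples are treated alike. I'd only dry them down if volume forces it, because you can lose volatiles and some compounds redissolve poorly.

On the day, let the vials reach room temperature before opening, then vortex well and spin again.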